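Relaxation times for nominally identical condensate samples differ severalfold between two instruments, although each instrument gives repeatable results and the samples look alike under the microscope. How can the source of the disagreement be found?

Measure one preparation on both instruments at the same time, alongside a reference fluid, and analyse everything the same way. My first bet is that the instruments report different kinds of relaxation time, followed by differences in sample conditions. Repeatability and appearance rule out neither.

Work through these in order:

1. Compare definitions using existing data. Fusion, FRAP, creep and crossover times measure different things, and confusing hertz with radians per second gives a factor of 6.3. If the condensate has two relaxation modes, the crossover time can lie near the fast one, severalfold below a fitted slow time. Overlay G′ and G″ over the shared frequency range, if available. Matching curves put the fault in the fitting, so fit both moduli from each instrument to the same model, with two Maxwell modes if needed, and compare the slower times. A purely vertical offset suggests force calibration or geometry, while a horizontal shift suggests temperature, sample state or units.
2. Match sample conditions. Split one batch, measure at the same time after mixing, seal against evaporation and check temperature at the sample. Condensates can age substantially without looking different, and trapping lasers can heat them, so repeat at half power.
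3. Run standards. Glycerol solution or a viscosity standard checks magnitude, but you also need a viscoelastic reference, such as wormlike micelles at controlled temperature, to check timing. If the standards disagree, examine calibration, inertia, compliance and tracking noise.
4. Halve the strain or force. If the time changes, reduce it until it stops changing.
5. Vary the probe or geometry. Use passivated beads of two sizes, several diameters from any surface, or two rheometer gaps. Size dependence points to boundaries, slip or heterogeneity.

The split-sample run narrows things fastest. If the disagreement disappears, it came from preparation or handling. If it persists in both reference and condensate, it lies in the instruments or analysis. If only the condensate disagrees, focus on surfaces, heating and length scale, provided both times are defined the same way, since a single-mode reference can hide that mismatch.

Should the gap survive all this, use a third method, such as passive bead tracking, and report each time with its method and conditions. Local and bulk relaxation can really differ, so don't average them.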